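A black pellet of mouse melanoma cells warns that the culture may have been crowded. Such cells can pass a viability test and still produce fewer or smaller tumours, probably because they have moved into a more mature, slower-growing state.

In isolated primate retina, responses to weak flashes in darkness can read higher after a spell of background light. The exposure probably weakens a suppressive process, so restoring darkness need not restore the starting condition. Both preparations retain something of an environment they have left.

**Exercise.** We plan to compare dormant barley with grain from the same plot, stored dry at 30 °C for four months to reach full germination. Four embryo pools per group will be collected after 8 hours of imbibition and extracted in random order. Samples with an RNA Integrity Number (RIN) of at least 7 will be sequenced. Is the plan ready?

**Solution.** Storage precedes a standard test here, as crowding and light do above, and germination offers only the reassurance of a viability count. In red rice, similar afterripening lowers RIN from 8–9 to about 6–7, probably partly through RNA damage, and early imbibition leaves the gap open. If barley behaves alike, the cutoff could eliminate one whole treatment.

For barley this is only a suspicion, so the plan needs a pilot. Extract both groups together and test germination, provisionally allowing for a two-unit drop. Consistently lower scores in fully germinable stored grain, beside intact dormant controls, would indicate a treatment effect. In that event, agree a threshold that admits both groups, use one library method suited to the lower scores, and treat RIN as confounded with dormancy.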